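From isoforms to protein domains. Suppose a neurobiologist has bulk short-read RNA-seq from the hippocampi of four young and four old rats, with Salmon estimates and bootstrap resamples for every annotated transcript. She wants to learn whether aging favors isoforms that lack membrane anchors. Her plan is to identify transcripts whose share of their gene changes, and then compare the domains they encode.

The customary approach feeds one count matrix to whichever usage test is familiar, but a mismatched input or an underpowered test spoils the list on which the domain analysis depends. Reads shared among isoforms add variance to estimated counts. Dividing out this overdispersion improves edgeR, limma and DEXSeq, although DEXSeq remains too liberal for individual transcripts. DRIMSeq gains almost nothing. For satuRn, division makes the ranking worse, so raw estimates are the correct input. Even then, four rats per group would leave her few transcripts to annotate.

She should instead use `diffSplice` as rewritten in edgeR 4.6, which combines far greater power with false discovery control. After importing with `catchSalmon`, she computes `catch$counts / catch$annotation$Overdispersion`, builds a DGEList, filters and normalizes. She fits `glmQLFit`, runs `diffSplice` with gene identifiers and the age coefficient, and selects transcripts using `topSplice` t-tests.

Not every laboratory sees the same advantage, and highly variable cohorts are untested. Before interpreting domains, check that the prior degrees of freedom rose after division and that ambiguous transcripts follow the dispersion trend.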